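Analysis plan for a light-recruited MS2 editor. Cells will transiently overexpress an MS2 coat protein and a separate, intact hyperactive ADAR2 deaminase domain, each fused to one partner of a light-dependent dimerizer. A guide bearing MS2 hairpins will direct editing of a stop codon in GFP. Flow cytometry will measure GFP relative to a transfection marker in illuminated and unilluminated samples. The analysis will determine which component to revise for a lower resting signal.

Resting signal is usually attributed to guide annealing or dark dimerization, which overlooks the continuously active deaminase. Overexpressed ADAR2 E488Q/T490A restores some signal without a guide, though this is known from only one reporter. We will therefore test our deaminase fusion without guide or coat protein, at comparable expression, against the reporter alone and the unilluminated complete system. If it reproduces little of the leak, we will examine the guide and dimerizer. If it reproduces most, we will compare deaminase variants in light and darkness, expecting quieter ones to lose induced signal, and adopt one only if enough remains.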